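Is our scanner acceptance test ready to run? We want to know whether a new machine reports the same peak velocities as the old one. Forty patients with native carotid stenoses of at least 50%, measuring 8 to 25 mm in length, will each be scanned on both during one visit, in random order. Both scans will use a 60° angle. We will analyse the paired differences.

Most people would ask about beam angle, but you have fixed it. More interesting is that your cases vary in a trait that can lift the reading, which misleads when the reading stands for something else. Leftover nucleic acids, for example, mimic protein binding in a fluorescence assay, probably by raising viscosity.

Likewise, carotid lesions from about 7 mm upward can give faster jets the longer they are, and seem tighter than they are. This is unexplained and inconsistently reported, so anyone inferring lumen size should check velocity against length divided by area.

You are inferring no lumen size. Whatever length adds is real velocity, presented equally to both machines. Go ahead as planned, plot each pair's difference against its mean, and report the average difference and limits of agreement.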